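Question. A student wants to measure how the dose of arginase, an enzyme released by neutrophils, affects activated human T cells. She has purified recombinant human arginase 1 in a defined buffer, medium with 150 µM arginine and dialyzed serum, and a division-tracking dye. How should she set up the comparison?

Model answer. Predicting a biological effect from enzyme units is unsafe when the enzyme comes with a faster activity that opposes it. Neutrophil supernatant is such a case. It gains a small stimulant within minutes, so harvests up to 24 hours can increase division despite high arginase, and suppression dominates only after about 48 to 72 hours of conditioning.

That reversal needs the neutrophils' stimulant, and a purified recombinant enzyme brings none. More enzyme simply removes arginine sooner.

An ordinary titration will do. She should prepare serial dilutions with equal amounts of buffer, incubate them in medium for one fixed period, and add labeled T cells with their activator. With buffer-only and arginine-free controls marking the two extremes, she can plot division against dose and read any decline as the enzyme's effect.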